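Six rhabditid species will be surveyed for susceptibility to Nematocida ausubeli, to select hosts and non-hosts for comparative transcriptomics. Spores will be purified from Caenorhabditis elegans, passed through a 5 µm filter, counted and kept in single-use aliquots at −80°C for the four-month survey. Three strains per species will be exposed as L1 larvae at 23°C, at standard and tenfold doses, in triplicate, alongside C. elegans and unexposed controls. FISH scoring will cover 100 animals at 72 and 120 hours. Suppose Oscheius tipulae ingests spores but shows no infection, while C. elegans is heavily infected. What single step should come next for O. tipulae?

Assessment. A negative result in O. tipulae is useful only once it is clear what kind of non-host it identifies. First, though, is it a non-host at all? All its exposures used spores kept at −80°C, and the only evidence of their potency comes from C. elegans, which is easily infected. That control could miss a decline large enough to spare a marginal host, and swallowing spores says nothing about their ability to invade.

I could not predict such a decline from principle. It is known only from sparse experimental findings that stored N. ausubeli can lose an ability to infect O. tipulae that it had when fresh. Whether more spores compensate is unknown, so this negative may be false even at the tenfold dose.

The next step is to purify a new batch and put it on O. tipulae larvae the same day, unfrozen, with the usual controls and scoring. Infection would identify a weakly susceptible host, and only a second negative would justify provisional use as a non-host.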